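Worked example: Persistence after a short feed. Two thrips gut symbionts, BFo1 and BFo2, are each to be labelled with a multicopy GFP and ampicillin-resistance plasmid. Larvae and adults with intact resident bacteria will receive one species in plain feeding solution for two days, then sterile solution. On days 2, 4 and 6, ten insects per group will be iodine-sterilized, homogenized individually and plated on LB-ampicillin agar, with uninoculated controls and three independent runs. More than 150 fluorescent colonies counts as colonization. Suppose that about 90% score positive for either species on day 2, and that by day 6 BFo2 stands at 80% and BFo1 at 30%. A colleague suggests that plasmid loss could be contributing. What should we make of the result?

Your colleague's mechanism is possible, since nothing selects for the plasmid and cured cells would go uncounted, but consider how much loss it needs. In an already occupied gut, I would guess one to four divisions a day, or roughly 4 to 16 between days 2 and 6. A multicopy plasmid lost at roughly 0.1 to 1% per division would disappear from at most about 15% of cells. If a colonized insect carries thousands of labelled bacteria, dropping below 150 takes at least a tenfold fall, requiring losses of roughly 15 to 45% per division. Costly GFP expression could help cured cells take over, but so few generations would demand a severe burden, mainly in BFo1.

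Gut clearance is much faster. Food passes in hours, so day 2 counts include bacteria in transit, and larvae may moult or stop feeding before day 6. Both species face these losses, so at matched stages the comparison is fair.

The likeliest reading is that introduced BFo2 persists better than BFo1 in thrips with resident bacteria, with plasmid loss affecting mainly borderline insects. Report larvae and adults separately. Passaging both strains without ampicillin for about 20 generations and scoring fluorescence would cheaply expose any exceptional instability.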